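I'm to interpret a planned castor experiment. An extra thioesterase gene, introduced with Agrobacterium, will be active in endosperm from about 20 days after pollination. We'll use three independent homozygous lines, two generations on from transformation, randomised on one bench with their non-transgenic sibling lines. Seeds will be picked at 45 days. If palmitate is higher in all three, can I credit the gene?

An insertion-site effect is what people will ask about, but three independent lines agreeing would make that very unlikely.

What catches my eye is an intervention starting in very young tissue, with the measurement weeks away. Immature tissue can fail after physical injury, possibly because it is still dividing, leaving few samples or unrepresentative ones. Injecting castor seeds at 20–30 days aborts nearly all of them, which is why injections wait until about 40 days and still cost 50–60%.

But those losses require an injection. These seeds inherit their gene, and no needle, liquid or bacteria will enter them. I have no reason to delay expression or to budget for injection losses. I'll harvest at 45 days, compare each line with its siblings, and attribute a consistent rise to the gene.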